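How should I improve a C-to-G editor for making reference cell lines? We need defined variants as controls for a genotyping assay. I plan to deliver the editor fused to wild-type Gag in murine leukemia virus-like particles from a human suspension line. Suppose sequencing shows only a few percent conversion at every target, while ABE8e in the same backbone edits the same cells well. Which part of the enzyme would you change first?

I'd find out how much enzyme is there before changing any of it. A backbone can deliver plenty of one cargo and little of another, and sequencing alone won't reveal that.

Make your particles and ABE8e particles in parallel. Blot both for the capsid protein p30 and an epitope the editors share, keeping signals in the linear range. If p30 is down, fix production. If cargo and p30 both look comparable, test your editor and guide by plasmid or mRNA. Failure there, with expression confirmed, implicates the guide, deaminase or repair. Success points to release, guide loading, dose or duration.

If editor per p30 is down, try human-codon-optimizing Gag in the fusion, with the helper unchanged. The native coding sequence is known to limit supply of Gag-fused AncBE4max in Gesicle 293T producers, where recoding about doubles content. Your cargo and producer line differ, so the benefit needs checking.

Run independent native and recoded preparations at several targets, using doses below saturation. Adopt the recoded construct if content and editing rise, and postpone enzyme engineering until you know.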